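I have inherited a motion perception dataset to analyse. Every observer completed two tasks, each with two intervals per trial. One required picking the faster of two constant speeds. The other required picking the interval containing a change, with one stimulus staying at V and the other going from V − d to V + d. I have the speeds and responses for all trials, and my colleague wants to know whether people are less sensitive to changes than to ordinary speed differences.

My first decision, and the biggest, is what counts as the threshold. The step spans 2d, but someone who never saw it could still answer by comparing start or end speeds across intervals. Those differ by only d. Reporting 2d would make that person seem half as sensitive, and dividing by V − d would turn a Weber fraction of 0.20 into 0.50.

So I will fit change accuracy against d, and ordinary accuracy against Δ, the test speed minus V. I will read both thresholds at the same accuracy, without mixing world and retinal speeds, and plot (v_end − V)/V beside Δ/V. The full step goes in a labelled second analysis.

Next I need predictions. With independent Gaussian noise σ on each speed estimate, ordinary discrimination gives d′ = Δ/(√2σ). Comparing end speeds gives d/(√2σ), so the threshold ratio d/Δ should be 1. Comparing the changes within the intervals takes four estimates and gives 2d/(2σ), predicting 0.71. Even then, the full step would be 1.41 times Δ. I will estimate d/Δ within observers, with a confidence interval. A ratio reliably above 1 would suggest a real cost.

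The ordinary task needs checking too, since distance or duration covaries with speed. I will ask for interleaved catch trials with equal speeds, where one interval lasts longer and travels farther, then run a binomial test against 50%. Calling the longer one faster points to distance, while avoiding it points to duration.

I should also confirm the design in the code. The doubling disappears if steps start at V. My end-speed reasoning would not directly cover single intervals, or base speeds varied enough to make that comparison useless. I would request such variation to isolate seeing the step.

Finally, evidence about people's actual strategies is modest. Matching thresholds would fit endpoint comparison without proving it.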